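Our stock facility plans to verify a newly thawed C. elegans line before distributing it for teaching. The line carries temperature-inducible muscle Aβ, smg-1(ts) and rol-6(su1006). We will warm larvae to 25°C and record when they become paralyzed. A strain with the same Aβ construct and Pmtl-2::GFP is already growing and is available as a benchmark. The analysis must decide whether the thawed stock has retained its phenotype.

Ordinarily we would reject a stock that lagged behind the benchmark, but that rule could discard a sound line here. Although Rollers move abnormally, they paralyze later than intestinal GFP strains carrying the same construct. Our benchmark will instead be a verified Roller stock with the same Aβ construct and smg-1 background, ideally the same strain. We will warm both together in at least three runs and judge the thaw by the within-run difference in time to 50% paralysis. Lagging behind the GFP strain will not count as failure.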